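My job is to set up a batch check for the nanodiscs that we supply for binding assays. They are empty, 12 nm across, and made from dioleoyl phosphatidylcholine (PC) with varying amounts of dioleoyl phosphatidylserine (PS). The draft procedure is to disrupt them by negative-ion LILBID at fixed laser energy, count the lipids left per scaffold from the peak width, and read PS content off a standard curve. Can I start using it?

This assay needs one component to stick better than the other, and the only ground for expecting that is its extra bonding capacity. Such capacity is of little use when it lies away from the surfaces that meet. Two molecules presenting the same surface may be kept equally well, however different their other ends.

Our two lipids have identical tails, and tails are what the scaffold mostly contacts. That is probably why headgroup bonding adds so little, although the mechanism hasn't been tested. I should expect a nearly flat standard curve. A batch with no PS could pass, or I could reject a good one for failing to broaden.

For pure lipids the position is clear enough. Dioleoyl PC, PS and phosphatidylglycerol (PG) all leave roughly twenty molecules on the scaffold, with no bonus for negative charge or hydrogen bonding. Counts fall with smaller discs and with short saturated PG, while PC stays high across the chains tested. For mixtures I'm extrapolating, but I have no reason to expect a slope.

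The procedure isn't ready. I'll measure composition directly, by extracting the lipids, separating PC from PS by thin-layer chromatography, and assaying phosphate in each spot.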